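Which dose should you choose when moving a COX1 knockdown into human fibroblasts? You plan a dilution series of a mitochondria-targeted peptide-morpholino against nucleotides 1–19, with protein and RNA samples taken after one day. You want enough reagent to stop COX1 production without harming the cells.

The usual rule is to lower the dose until target RNA stays normal, but that could titrate away the silencing. In one human line, effective 5′ blockade also strips out much of the COX1 mRNA. Check whether fibroblasts follow suit.

Measure synthesis by radiolabeling and mRNA by separate RT-qPCR, against internal-site and peptide-only controls. Validate any ribosome inhibitor control locally, since labs report conflicting RNA responses and a mismatch alone doesn't imply an artifact.

Choose the lowest dose that silences COX1 while sparing untargeted transcripts, and report any depletion without naming a cause.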